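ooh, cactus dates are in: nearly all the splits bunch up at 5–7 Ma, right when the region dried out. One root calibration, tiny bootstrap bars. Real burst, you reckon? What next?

It could be, since cacti did radiate in the late Miocene, but I wouldn't trust the match to drying yet. One root calibration sets the whole timescale, and tiny bootstrap bars mostly reflect having lots of sites, leaving out calibration, clock and sequence processing uncertainty.

Look at the undated phylogram first. A real burst should already show short internal branches beneath longer tips. If bunching appears only after dating, suspect rate smoothing, particularly across a long outgroup branch. Assuming you used penalized likelihood, cross-validate smoothing from about 0.01 to 1,000 and try closer outgroups. Then rerun at both ends of the plausible root age. Also re-date with a second alignment method (codon-aware for coding genes) and looser and stricter sample completeness filters, since these can change the cluster's depth relative to the root without changing relationships. Report the range across runs. If the cluster survives but slides around, you have a burst with uncertain timing.

Next I'd run MCMCTree or BEAST on 20 to 50 clocklike loci, if you have them, with the full root uncertainty and a prior-only run for comparison. Cacti lack useful fossils, so extra fossil calibrations mean sampling more widely in Caryophyllales. Check gene concordance too, as a rapid radiation should leave plenty of conflict.

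If it holds, compare constant-rate and episodic diversification in RevBayes, allowing for missing species, because sampling one per genus removes young splits and can fake a burst. Keep the drying date out of your calibrations so that the comparison stays independent.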